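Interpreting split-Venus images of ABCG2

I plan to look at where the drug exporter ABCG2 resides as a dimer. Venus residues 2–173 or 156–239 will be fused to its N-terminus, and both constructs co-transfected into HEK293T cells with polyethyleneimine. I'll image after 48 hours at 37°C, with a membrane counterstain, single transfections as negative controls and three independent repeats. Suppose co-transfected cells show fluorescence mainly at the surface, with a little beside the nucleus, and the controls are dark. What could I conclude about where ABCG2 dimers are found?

Let's ask what separates our bright cells from the dark controls. They have both halves of Venus, as well as the chance to form mixed ABCG2 dimers. The controls therefore exclude autofluorescence and fluorescence from either fragment, but they do not cancel spontaneous assembly between crowded membrane proteins. For that to mislead us about location, the surface signal would have to come largely from unpaired ABCG2. This is unlikely, because ABCG2 is an obligate dimer that assembles in the endoplasmic reticulum, and poorly assembled protein tends to be retained and degraded. A non-interacting membrane protein carrying the complementary fragment would be needed if we wanted independent proof of specific pairing.

Next we compare fluorescent dimers with all dimers. Venus takes tens of minutes to hours to assemble and mature, and then stays together. Young dimers in the endoplasmic reticulum are therefore undercounted, and fluorescence marks where a pair has ended up. However, surface ABCG2 persists for much longer than that delay, so at 48 hours a hidden young pool is unlikely to overturn the main pattern.

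Finally, our protein is tagged and overexpressed, unlike the native one. If this seriously disrupted folding or trafficking, we would expect extensive reticular fluorescence or large internal aggregates. We instead see mostly surface signal, where ABCG2 normally works, and the tags sit on the cytoplasmic side, where they can meet.

We can reasonably conclude that tagged ABCG2 dimers reside mainly at the plasma membrane in these cells, given overlap with the counterstain. The small pool beside the nucleus is consistent with protein passing through the Golgi or endosomes, although we would need compartment markers to identify it. The images do not tell us where the dimers first form, what fraction of ABCG2 is dimeric, or whether some dimers belong to larger assemblies.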